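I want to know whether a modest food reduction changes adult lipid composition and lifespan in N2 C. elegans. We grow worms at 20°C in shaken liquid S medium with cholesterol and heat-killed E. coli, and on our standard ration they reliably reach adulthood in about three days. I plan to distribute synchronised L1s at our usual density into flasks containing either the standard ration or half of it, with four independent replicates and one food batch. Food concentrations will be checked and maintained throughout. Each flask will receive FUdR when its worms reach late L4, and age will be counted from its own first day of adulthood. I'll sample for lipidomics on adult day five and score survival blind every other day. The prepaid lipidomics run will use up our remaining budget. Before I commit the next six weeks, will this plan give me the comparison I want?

Worms on less food may develop more slowly, and you have allowed for that by timing FUdR and adult age flask by flask. Maintaining the food concentrations stops a modest reduction from drifting into starvation, while one batch of killed bacteria removes differences in bacterial growth and quality. FUdR can influence lifespan and lipids, so your result will apply in its presence, but both groups receive it at the same stage.

Your timing does assume that each flask reaches L4 more or less together, and you only know that development is reliable on the standard ration. The reduction starts at L1, when larvae begin weighing food against crowding pheromone to decide whether to become dauers. Halving the food at the same density shifts that balance, in a liquid culture where pheromone accumulates and heat-killed bacteria are already a relatively poor diet. Growing at 20°C helps, but topping up the food only holds it at the lower level, which may or may not be enough.

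Suppose a third of those larvae became dauers. You would still see plenty of L4s, add FUdR and carry on. Your lifespan curve would then describe the subset that avoided dauer, compared with essentially all the controls. A bulk lipid harvest would mix in dauers, with their distinctive fat stores, while picking out adults would retain the selection. Any dauers recovering later would meet FUdR at the wrong stage. All four replicates could show the same convincing difference, and you would have no money left to find out what caused it.

I cannot tell whether half ration crosses that threshold, and it may well not, but finding out takes under a week. Run both rations first at your exact density and volume, and count what fraction of the L1s become adults, checking stragglers for dauers with 1% SDS. If nearly all mature, proceed as written. Otherwise, raise everyone on the standard ration and halve it at late L4.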